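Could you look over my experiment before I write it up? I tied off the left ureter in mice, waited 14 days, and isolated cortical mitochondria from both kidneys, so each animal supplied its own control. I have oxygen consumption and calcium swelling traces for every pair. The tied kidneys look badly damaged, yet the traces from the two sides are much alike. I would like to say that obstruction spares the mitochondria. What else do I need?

You need sham-operated mice. The right kidney carries extra filtration and shares the injured animal's circulation, and by day 14 its mitochondria can be substantially impaired too. Similar traces may mean that both sides are affected.

Run a new cohort with concurrent, time-matched shams. Process sham, obstructed and opposite kidneys together at equal protein concentration. For each endpoint, estimate each side's difference from sham with a confidence interval. Until then, write that you detected no difference between kidneys and that your design cannot distinguish no effect from a bilateral one.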